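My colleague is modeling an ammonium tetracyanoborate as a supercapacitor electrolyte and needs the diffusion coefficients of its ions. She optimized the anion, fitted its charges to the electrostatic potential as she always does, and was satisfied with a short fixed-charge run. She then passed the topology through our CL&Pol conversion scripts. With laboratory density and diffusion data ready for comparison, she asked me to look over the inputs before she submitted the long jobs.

The detail that stands out is that potential-fitted tetracyanoborate charges are entering a polarizable model. With CHELPG values, these anions can clump once Drude particles are present, cutting the diffusion of both ions to around a quarter to a seventh of what it should be. Her fixed-charge run cannot reveal that.

I recommend running an atomic dipole moment corrected Hirshfeld (ADCH) analysis on her wavefunction in Multiwfn. It divides up the electron density and avoids fitting the buried boron and carbons. She should average equivalent atoms, preserve the full −1 charge, and regenerate the Drudes so each core and its particle sum to the new value.

She must also open the pair coefficient file and confirm that only cation–anion well depths were scaled. Scaling the like-ion ones as well can leave the liquid underdense and ten to twenty times too mobile.

The remedy is not established for ammonium cations, so she should run both charge sets with everything else identical, comparing anion–anion contacts with her fixed-charge run and density and diffusion with her laboratory values.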